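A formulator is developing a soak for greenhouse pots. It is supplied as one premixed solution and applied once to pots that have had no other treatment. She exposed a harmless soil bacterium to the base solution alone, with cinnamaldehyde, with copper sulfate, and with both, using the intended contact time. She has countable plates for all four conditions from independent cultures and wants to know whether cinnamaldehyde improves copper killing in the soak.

A hasty comparison of the mixture with copper alone would credit any killing by cinnamaldehyde itself to improved copper action. The correction follows from how the counts arise.

Let N be the untreated count. If the aldehyde leaves a fraction a alive and copper leaves a fraction c, the single treatments yield Na and Nc. Write the mixture's count as Nack, where k equals 1 for independent action. Dividing by Na leaves ck, and dividing by copper's surviving fraction leaves k. Therefore:

I = log10(k) = log10(mixture / aldehyde only) − log10(copper only / untreated).

When an aldehyde can reach cells before copper, k may fall on either side of 1 depending on the schedule. Pretreatment and simultaneous addition then need separate tests. Here, both ingredients arrive once, in one solution, on previously untreated pots. There is no head start to investigate, and her assay already matches that use.

She should calculate I from the existing counts. Consistently negative values mean that cinnamaldehyde improves copper killing of this bacterium in the soak, while positive values mean that it protects.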